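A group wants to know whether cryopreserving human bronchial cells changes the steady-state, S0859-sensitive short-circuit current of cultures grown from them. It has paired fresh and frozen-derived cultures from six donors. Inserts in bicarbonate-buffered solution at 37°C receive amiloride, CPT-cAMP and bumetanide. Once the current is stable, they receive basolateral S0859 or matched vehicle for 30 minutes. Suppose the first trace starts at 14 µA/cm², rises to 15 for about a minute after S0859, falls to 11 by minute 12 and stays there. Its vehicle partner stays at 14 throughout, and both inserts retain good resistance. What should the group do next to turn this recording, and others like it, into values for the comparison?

The trace has three parts: a baseline of 14 µA/cm², a brief rise to 15, and a plateau at 11 from minute 12 onward. The question concerns steady-state current, so the natural measurement is baseline minus plateau. Let us see whether anything makes that subtraction unsafe.

It works most simply when an inhibitor moves the current from one stable level to another while nothing else changes. The early rise is the one departure from that picture. It might reflect the addition itself or a short cellular adjustment, and one trace cannot say which. But it lasts about a minute and is over long before the plateau, so it enters neither measurement. Measuring from the peak would inflate the response to 4, while integrating the whole trace would mix response speed with response size.

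Could the fall be rundown or a solvent effect? The vehicle partner stays at 14, which argues against both. A failing epithelium is also unlikely, because resistance remains good and the current holds steady for eighteen minutes. That long plateau likewise gives little reason to wait longer or extrapolate an endpoint.

The remaining 11 µA/cm² need not mean that inhibition failed, since other transport can continue. S0859 may also affect more than sodium-bicarbonate cotransport, but the group has defined its outcome as drug-sensitive current, so it need not identify the transporter to make this comparison.

The group should therefore average the current over fixed windows, using the stable few minutes before addition and minutes 25 to 30, and subtract the matched vehicle's decline from the treated insert's decline. This recording gives 3 µA/cm², with a vehicle correction of zero. It should apply the same windows to every trace, checking that the late one is flat, then average replicate inserts within each donor and condition. The six paired frozen-minus-fresh differences provide the comparison, reported as a mean with a confidence interval. I am confident in this way of reading the traces, though the first recording cannot tell us whether freezing has an effect.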